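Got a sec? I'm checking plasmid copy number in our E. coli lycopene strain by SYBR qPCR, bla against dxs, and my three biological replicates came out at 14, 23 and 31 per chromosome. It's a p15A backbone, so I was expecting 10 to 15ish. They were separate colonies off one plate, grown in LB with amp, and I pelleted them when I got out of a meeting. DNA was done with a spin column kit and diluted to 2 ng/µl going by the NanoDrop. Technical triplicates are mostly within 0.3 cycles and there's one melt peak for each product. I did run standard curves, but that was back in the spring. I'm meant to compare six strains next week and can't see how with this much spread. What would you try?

I'd standardise the harvest first. Copy number per chromosome often rises as cultures enter stationary phase, so pelleting at different densities could explain this. Extraction bias comes next, then real colony differences. Your 0.3 cycles accounts for only about 25%.

1. Grow three or four fresh colonies per strain overnight, dilute to OD600 0.02 and harvest on ice at about 0.5. Use carbenicillin at 100 µg/ml, since ampicillin disappears quickly.
2. Skip the column, which can recover plasmid and chromosome unequally. Resuspend washed cells in water, heat at 95 °C for 10 minutes, freeze and thaw, then dilute about 1:100. NanoDrop error cancels in the ratio.
3. Rerun both standard curves on diluted lysate, aiming for matching efficiencies of 90 to 105%. Old curves could shift your values but wouldn't explain much spread.
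4. Check whether your lycopene plasmid or strain carries an extra dxs, as many do. If so, use another single-copy reference.

This week, try three colonies with two extractions each. Disagreement within a culture points to the prep. If only the colonies differ, check for uneven colour and retransform, since lycopene burden selects for variants.

Next week, grow all six strains together and put one aliquoted calibrator lysate on every plate. Expect to resolve twofold differences, with more replicates needed for smaller ones.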